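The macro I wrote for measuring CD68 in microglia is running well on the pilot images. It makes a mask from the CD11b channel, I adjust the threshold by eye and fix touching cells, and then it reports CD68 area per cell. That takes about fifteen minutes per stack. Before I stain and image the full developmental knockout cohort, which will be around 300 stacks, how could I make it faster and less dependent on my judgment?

I'd automate the segmentation and run it in batch, but first check that CD11b gives a fair mask in the knockouts. After developmental Arp2/3 loss, for example, many reactive microglia can lose detectable CD11b, so the mask could miss the most altered cells. Other knockouts may keep it. Mutant cells may also be rounder or more clustered, so a macro tuned on controls could turn segmentation errors into an apparent CD68 phenotype. Stain a few mutants and littermates now, while you can still change the panel.

- Add IBA1 as an alternative mask and PU.1 to mark myeloid nuclei. IBA1 can fall too, as in Irf8 knockouts, so check which mask captures the parenchymal PU.1-positive cells in both genotypes. P2RY12 and TMEM119 are poor choices because they often fall in reactive cells.
- Fix the acquisition settings using your brightest sample, avoiding saturation. Steps of about 0.5 µm suit a 40x or 63x oil objective. Balance genotypes across staining batches.
- Subtract background, apply a one-pixel median filter, and compare Otsu, Li and Triangle thresholds using the whole stack histogram. Choose one method for the mask. For CD68, use one threshold per batch, set by a consistent rule from a reference section.
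- Split touching cells with MorphoLibJ's marker-controlled watershed, seeded from the PU.1 nuclei. DAPI nuclei within the mask are a rougher substitute.
- Measure in 3D if possible, reporting CD68 volume, cell volume and their ratio, since cell size alone can change CD68 per cell.
- Save an outline overlay for every stack, and flag extreme cell sizes or counts for blinded review.

Validate on about 20 blinded stacks spanning genotypes and staining quality, checking that disagreement with your manual results is no greater in mutants. Then freeze the settings and run it overnight. If thresholding fails, train ilastik or Labkit on both genotypes.

If you only need an average per animal, you can skip splitting altogether and divide total CD68 within the mask by the number of microglial nuclei. That removes the fiddliest step, although it hides differences between cells. Either way, use the mouse as your statistical replicate.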